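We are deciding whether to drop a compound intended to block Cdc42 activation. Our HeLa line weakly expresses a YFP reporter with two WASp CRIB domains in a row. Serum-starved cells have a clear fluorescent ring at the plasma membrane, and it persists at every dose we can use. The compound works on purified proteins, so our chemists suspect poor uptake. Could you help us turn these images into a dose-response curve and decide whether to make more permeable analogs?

Most people would plot ring intensity against dose and take a flat curve as failure in cells. Hold off on the analogs, because that ring may not measure Cdc42 activity. A direct WASp CRIB repeat can occupy the membrane in unstimulated cells despite low expression, so an effective compound might leave it intact. This behavior is documented only qualitatively for one construct, and the proposed lipid binding is untested.

Rebuild the reporter as dimericTomato–CRIB and as CRIB–YFP–CRIB, with a single-domain control. The two new layouts partly suppress resting membrane binding and give more relocation than the control. View them in starved cells alongside free YFP, and continue only with those lacking a strong ring.

Next, give the compound a defined response to block. Provided it should inhibit ITSN1-driven activation, recruit that catalytic region with rapamycin and image dim cells for five minutes. Plot background-corrected cytosolic depletion, 100 × (1 − after/before), against dose, using a membrane marker to exclude shape changes. Expect around 30% with the dimer in vehicle. If that response also resists the compound, uptake becomes worth investigating.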